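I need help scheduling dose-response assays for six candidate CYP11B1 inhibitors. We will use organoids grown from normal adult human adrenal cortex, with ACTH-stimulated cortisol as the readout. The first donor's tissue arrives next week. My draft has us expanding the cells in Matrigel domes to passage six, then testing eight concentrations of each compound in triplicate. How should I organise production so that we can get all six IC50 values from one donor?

Change the expansion stage first, or you may have too few cells to dose. Embedded adult adrenocortical cells tend to grow adherently, and most are lost during splitting. Seed about 30,000 per well in low-adhesion 24-well plates, without Matrigel, so they can assemble into floating organoids.

Schedule dosing by passage three, because growth drops sharply afterwards. You need 144 assay wells plus controls, so obtain that capacity by starting more cultures. Experience with this system is still narrow, so forecast your donor's supply from cells recovered divided by cells seeded at each split.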